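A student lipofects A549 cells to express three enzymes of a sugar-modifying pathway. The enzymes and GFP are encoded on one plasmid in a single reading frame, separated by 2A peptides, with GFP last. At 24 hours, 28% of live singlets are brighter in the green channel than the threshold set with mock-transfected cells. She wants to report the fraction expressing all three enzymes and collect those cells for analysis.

**1. GFP ends the same reading frame as the enzymes. What follows from that?**

Green cells have translated the transcript encoding all three enzymes, so GFP reports the whole set.

**2. When would one color be insufficient?**

It would fall short if the genes were on separate, co-transfected plasmids. Cells often express only some of those despite plentiful uptake, so each would need its own reporter. Her construct has no such separation.

**3. How should she proceed?**

She should report 28% as detectably expressing the set and sort on GFP as usual.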